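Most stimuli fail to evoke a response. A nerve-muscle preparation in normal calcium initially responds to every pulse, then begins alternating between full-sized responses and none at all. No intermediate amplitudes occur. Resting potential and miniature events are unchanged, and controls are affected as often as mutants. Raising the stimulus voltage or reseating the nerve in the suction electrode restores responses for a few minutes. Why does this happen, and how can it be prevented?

The stimulus is almost certainly hovering around the axon's threshold, most likely because the suction electrode's seal is loosening and current is escaping around the nerve. All-or-none responses, normal minis and rescue by reseating all point to failed excitation rather than failed release.

Fire-polish a tip that fits the nerve snugly, or draw in a loop to fill the opening. Leave some slack and use gentle suction. Check the tubing and syringe for leaks, and close a stopcock to hold the pressure. If the nerve visibly creeps out or the saline column moves, you have found the fault. Contractions can also tug it loose, so pin the preparation securely.

If the nerve stays put but threshold climbs, suspect electrode polarization, a bubble or a weak isolator battery. Rechloride the wires, make sure both contact saline, and replace the battery. Passing pulses through a series resistor while watching an oscilloscope will show whether the current is fading.

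If the current is steady, the nerve end is probably damaged by stretching or excessive stimulation. Cut it longer, avoid pinching it, and draw in a fresh stretch.

Use 0.1 to 0.3 ms pulses at about 1.5 to 2 times the threshold for the full response, and try both polarities. Exclude these failures from response averages, since they say nothing about release probability.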